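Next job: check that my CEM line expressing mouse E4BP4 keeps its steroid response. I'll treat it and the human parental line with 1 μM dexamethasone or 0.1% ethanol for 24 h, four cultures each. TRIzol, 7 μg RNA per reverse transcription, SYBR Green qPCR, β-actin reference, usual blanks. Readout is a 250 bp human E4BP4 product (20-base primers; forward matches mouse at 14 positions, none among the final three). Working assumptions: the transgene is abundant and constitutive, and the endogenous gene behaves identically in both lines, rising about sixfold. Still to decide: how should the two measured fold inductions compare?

SYBR Green reports any double-stranded product, but exponential amplification needs both primers to anneal and extend from paired 3′ ends. Could abundant mouse transcript be counted as human, raising the baseline and flattening the induction? That would require the forward primer to work with six mismatches in 20 bases, including all three terminal positions. At normal annealing temperatures it will barely bind, let alone extend. Even if the reverse primer binds mouse cDNA, it gives only linear copying, which is negligible here.

The assay therefore reads endogenous human E4BP4. Normalised to β-actin and each line's ethanol control, both inductions should be about sixfold (ΔΔCt near −2.6), agreeing within replicate scatter.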